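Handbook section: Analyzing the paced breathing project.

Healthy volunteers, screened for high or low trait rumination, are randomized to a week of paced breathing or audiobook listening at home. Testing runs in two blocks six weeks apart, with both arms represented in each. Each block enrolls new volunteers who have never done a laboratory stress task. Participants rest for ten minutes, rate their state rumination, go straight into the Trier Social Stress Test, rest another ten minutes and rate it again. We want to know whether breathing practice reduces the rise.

Use the ordinary comparison between arms. Reliable rumination increases can nearly disappear when the same people face this stressor again, and a baseline taken well beforehand can hide whatever rise remains. Here the blocks contain different people, so every session is a first exposure. The resting rating also leads straight into the task, so no extra baseline is needed.

1. Score the questionnaires and apply the prespecified exclusions with arm labels hidden. This keeps knowledge of treatment from influencing which records stay in.

2. Plot raw scores before and after stress by arm, block and trait group. The plots reveal entry errors and scores crowded at either end of the scale.

3. Confirm that mean rumination rises in the audiobook arm. Use the questionnaire itself, because a faster pulse or worse mood does not show that anyone dwelt on the task.

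4. Calculate each person's reliable change as (post − pre) / (SD × √(2 × (1 − r))), using the pooled baseline standard deviation for SD and the scale's reliability for r. A common denominator holds both arms to the same threshold.

5. Report the numbers above 1.96, below −1.96 and in between. Three categories keep decreases visible, and error alone puts about 2.5% in each tail.

6. Regress the post-stress score on arm, baseline score, trait group and block. Baseline adjustment improves precision, while the block term absorbs differences such as season or panel membership.

7. Report the adjusted difference between arms with its confidence interval, using both blocks. Later volunteers meet the task just as fresh as earlier ones, so there is no reason to discount their data. If rumination rose in the controls, this difference estimates how much breathing practice blunted it.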